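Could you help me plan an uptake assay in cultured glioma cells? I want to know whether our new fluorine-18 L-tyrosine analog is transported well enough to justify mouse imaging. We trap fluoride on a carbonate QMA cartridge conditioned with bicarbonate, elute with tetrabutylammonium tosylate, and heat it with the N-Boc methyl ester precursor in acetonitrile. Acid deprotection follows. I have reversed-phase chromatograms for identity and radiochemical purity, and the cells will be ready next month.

Establish the tracer's configuration first. Your route may deliver nearly half D isomer, which ordinary reversed-phase HPLC cannot distinguish. Because transporters often favor L, you could reject a good candidate.

1. Order the N-trityl tert-butyl ester. This matters most, since it can remain essentially enantiopure even with hydroxide, probably because its alpha proton is shielded and less acidic. An N-Boc tert-butyl ester should retain most of its enantiomeric excess (ee), whereas tosylate barely protects your methyl ester.
2. Rinse the 46 mg cartridge with just 2 mL of water. Tosylate displaces basic anions from the resin, and bicarbonate conditioning makes that eluate more basic.
3. Confirm that a racemic standard resolves by chiral HPLC, then measure precursor and product using ee = 100 × (S − R)/(S + R), where S and R are peak areas. The protecting group ranking rests on limited evidence, so your analog needs this check.
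4. Once the configuration is confirmed, run your uptake time course with and without a transport inhibitor.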